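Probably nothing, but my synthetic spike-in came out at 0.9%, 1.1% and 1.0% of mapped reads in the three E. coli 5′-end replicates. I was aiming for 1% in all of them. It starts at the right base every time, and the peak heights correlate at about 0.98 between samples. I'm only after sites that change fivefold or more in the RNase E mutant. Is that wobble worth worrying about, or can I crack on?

Crack on. A spread of 0.9% to 1.1% is about what you'd expect from pipetting and RNA quantification alone, and the roughly 1.2-fold gap between the extremes is tiny beside a fivefold cutoff. The correct start base and the 0.98 correlation both suggest that the libraries are behaving well.

For the comparison, I'd put raw 5′-end counts into DESeq2 or edgeR and require a false discovery rate below 0.05 as well as your fivefold change. Filter out weak sites first, since a drop from five reads to one can easily be chance. About 20 reads in every replicate of at least one strain is a reasonable starting point, and it keeps sites that vanish completely in the mutant.

Add the spike-in at the same amount per microgram of total RNA in both strains, ideally from one diluted stock. If its share is consistently higher in the mutant, that may be real, because inactivating RNase E removes many of the monophosphate ends that compete for reads. In that case, use the spike-in to set the scale, as standard normalization assumes that most sites don't change and can hide a widespread loss.

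When you go through the hits, direct cleavage sites should generally fall in the mutant, while ends that rise often belong to stabilized RNAs. The known RNase E cuts in the 9S precursor of 5S rRNA make a handy positive control, provided your rRNA depletion hasn't removed them.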